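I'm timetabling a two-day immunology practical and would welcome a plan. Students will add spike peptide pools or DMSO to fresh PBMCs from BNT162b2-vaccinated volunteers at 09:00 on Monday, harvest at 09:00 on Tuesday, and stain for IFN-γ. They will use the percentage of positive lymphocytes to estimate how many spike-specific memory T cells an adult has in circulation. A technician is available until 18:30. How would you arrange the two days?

End the cultures on Monday, after eight hours, while conventional T cells are the sole source of IFN-γ. By Tuesday morning, students would mainly be counting bystanders, including NK, MAIT and γδ T cells. That response relies on IFN-γ receptor signalling, and neither subtracting DMSO nor requiring CD69 eliminates it.

Start at 09:00, and have the technician add brefeldin A (5 μg/ml) and monensin (2 μM) at 13:00, then surface-stain, fix and refrigerate the cells at 17:00. On Tuesday, students can permeabilise, stain for IFN-γ and base their estimates on DMSO-subtracted CD4 and CD8 frequencies.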